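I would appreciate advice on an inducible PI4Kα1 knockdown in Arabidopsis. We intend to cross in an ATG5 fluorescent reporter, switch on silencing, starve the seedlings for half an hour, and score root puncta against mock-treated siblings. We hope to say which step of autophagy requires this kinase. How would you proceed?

A quick verdict of "no puncta, so no recruitment" could put the kinase at the wrong step. With the PI4-kinase inhibitor phenylarsine oxide, tagged ATG5 turns diffuse in starved roots even as it accumulates in the crude membrane pellet. Your knockdown might behave differently, so measure both.

Grow silenced and mock-treated seedlings, each fed and starved, and divide them between imaging and extraction. Give lysates two 15-minute spins at 1,600 × g. Split each, adding 1% Triton X-100 to one half, and centrifuge for 20 minutes at 137,000 × g. Blot input, supernatant and pellet for ATG5, PIP2;7 (membrane) and UGPase (soluble). Retained ATG5 counts as membrane-associated only if it needs starvation and detergent frees it together with PIP2;7. Resolve lipidated ATG8 separately on a 13% gel with 6 M urea, identifying it by its absence from an atg5 null.

If silencing reduces puncta and pelleted ATG5 but spares the total, write "impaired recruitment or retention." If the assays conflict, give both alongside lipidation and keep the step undecided.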